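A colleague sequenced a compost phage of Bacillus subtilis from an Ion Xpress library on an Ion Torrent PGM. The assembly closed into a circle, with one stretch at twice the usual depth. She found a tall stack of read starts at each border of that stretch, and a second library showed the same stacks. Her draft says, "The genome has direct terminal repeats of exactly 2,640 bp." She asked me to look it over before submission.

The data support a repeat, but "exactly" has to go. The stacks show where library fragments stop. If the outermost DNA is poorly represented, the stacks and depth borders shift inward together, and a second library made the same way can inherit the shift. One end can be right while the other falls about 75 bp short. That figure rests on few genomes and the cause is unknown, so she should neither add it on nor treat it as a ceiling.

For now, the draft should read, "The repeat is likely at least 2,640 bp long. Both termini are approximate, and either could lie roughly 75 bp further out."

To settle the matter, she needs run-off Sanger sequencing of both ends. She should place an outward-facing primer inside the repeat, 150–250 bp from each stack, and sequence virion DNA directly, reading well beyond the prediction. Where one repeat copy ends and the other continues, the signal roughly halves and an untemplated A appears. The base before that A is the terminus. She can then recalculate the length.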